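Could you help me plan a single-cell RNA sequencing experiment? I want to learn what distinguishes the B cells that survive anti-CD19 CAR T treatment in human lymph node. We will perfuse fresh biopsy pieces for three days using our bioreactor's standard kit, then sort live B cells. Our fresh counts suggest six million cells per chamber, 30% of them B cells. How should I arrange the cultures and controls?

Your sequencing only describes survivors of treatment if the culture itself keeps B cells alive and in place. Standard collagen sponges let lymphocytes drift into the medium and lower viability, so replace them with agarose.

For each chamber, cast four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C. Mount the set gel in 10 mL of medium and cycle 3 mL back and forth at 1 mL/min, with five-second pauses.

A day later, add 1.8 million CFSE-labeled CAR T cells to the medium (six million × 0.30, for 1:1), giving a matched chamber untransduced cells. Keep the gel on. Despite its fine pores, enough CAR T cells arrive to reduce live B cells within 48 hours. Then sort from two cubes and section the others.

Before sequencing, confirm depletion against the control, viability against fresh tissue, and retention as tissue cells over tissue plus medium cells, since this method has had little validation. Check entry in the sections too. Infiltration is sparse, so a surviving B cell may never have met an effector.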